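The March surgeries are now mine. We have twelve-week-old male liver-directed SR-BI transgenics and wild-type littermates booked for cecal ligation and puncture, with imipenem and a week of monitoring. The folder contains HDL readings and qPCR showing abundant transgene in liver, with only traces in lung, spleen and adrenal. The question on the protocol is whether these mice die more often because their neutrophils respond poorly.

That trace adrenal signal doesn't reassure me. The liver probably diverts the glands' cholesterol supply, so they could be nearly fat-free before surgery and make too little corticosterone afterward. With so little evidence across lines, I should stain resting glands and compare 24-hour corticosterone between genotypes myself.

Before blaming neutrophils, I need four arms, with transgenics and littermates each receiving either methylprednisolone with fludrocortisone or vehicle. I'll ask whether treated transgenics outlive vehicle transgenics. Merely matching treated littermates won't do, because the steroids might have dragged the littermates down.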